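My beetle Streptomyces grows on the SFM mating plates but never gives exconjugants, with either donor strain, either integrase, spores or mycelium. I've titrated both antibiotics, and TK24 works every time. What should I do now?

Change the mating agar first. TK24 shows that your donors and vectors work, but an isolate can grow on SFM and yield exconjugants only on another medium. The reason is unclear, so compare SFM, ISP4 and casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per litre, pH 7), each with 10 mM magnesium chloride and both donors. Keep plates at least ten days. Added magnesium can make exconjugants shiny and nonsporulating, so restreak such colonies on selective agar without it and check by PCR.

Also mate a replicating oriT vector, such as a pIJ101 derivative or pKC1139 at 28 °C, alongside an empty integrating vector. Colonies with only the replicating vector point to failed integration, which you can bypass with that replicon or homologous recombination. If only the empty integrating vector works and your construct does not, your insert is toxic or carries a targeted site.

In the same experiment, wash off a mating plate just before overlaying and count viable donors against a TK24 mating. Insect-associated strains often make antibacterials, and yours may be killing the E. coli. If so, use tenfold more donor and the medium on which inhibition is weakest.

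If donors survive and every medium and vector fails, suspect restriction or another defence system. Sequence the isolate with PacBio or nanopore, using native DNA and requesting methylation calls. Search the genome with REBASE and DefenseFinder or PADLOC, and check both attB sites. Make sure one donor is methylation deficient, such as ET12567/pUZ8002, but remember that this only evades enzymes that cut methylated DNA. For those that cut unmodified sites, remove the motifs identified by the methylome from a minimal vector, or express the isolate's methyltransferases in the donor, including the specificity subunit for type I systems. Then scale up to about 10⁹ spores across ten plates, comparing 10, 30 and 60 mM magnesium chloride.

Give this about two months. After that, try protoplast transformation or electroporation with plasmid isolated from TK24, or switch to a related isolate, as close relatives can differ greatly in tractability. If you are after a metabolite, expressing its cluster in TK24 may be quicker anyway.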